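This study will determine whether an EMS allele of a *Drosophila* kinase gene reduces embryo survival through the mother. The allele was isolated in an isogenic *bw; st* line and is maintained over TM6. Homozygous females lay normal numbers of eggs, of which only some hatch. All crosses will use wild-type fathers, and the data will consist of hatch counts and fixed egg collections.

Comparing hatching with the unmutagenized parent is the obvious test, but limited evidence suggests that this parent loses about half its eggs very early. We will therefore measure both parental females and TM6 sisters, which alone could exaggerate the effect. Timed, DAPI-stained embryos will be compared by ordinal regression of mitotic cycle on genotype and collection time, with and without background-stage arrests in every genotype. A maternal effect requires that, after exclusion, the controls agree and mutants differ from both. Defects sharing a stage will require outcrossing or rescue.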